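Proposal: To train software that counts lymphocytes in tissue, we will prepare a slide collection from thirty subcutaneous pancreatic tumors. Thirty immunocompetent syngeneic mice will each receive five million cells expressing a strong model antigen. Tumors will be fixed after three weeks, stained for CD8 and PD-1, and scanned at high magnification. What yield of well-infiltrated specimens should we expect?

Review: Counting one specimen per animal overlooks that whatever attracts the cells of interest also invites them to destroy the specimen. An immune response that arrives before a graft is established can leave little to collect, while the same response arriving later meets a substantial mass.

Here the model antigen draws CD8 cells from the outset. Even with five million cells injected, you risk fewer than thirty tumors, some of them small. There is no general figure for the shortfall.

I recommend delaying that response with 200 µg of depleting anti-CD8, given intraperitoneally at inoculation and never repeated. Tumors can then form in all the mice, and your slides should not be empty of lymphocytes. By about three weeks, endogenous CD8 cells repopulate this model abundantly and carry exhaustion markers, probably sustained by the tumor's continuing antigen supply. The evidence comes from one laboratory, so record your own take and infiltration. Confirm depletion in blood during the first few days, monitor weekly, and postpone fixation, within humane limits, if the cells have not returned.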